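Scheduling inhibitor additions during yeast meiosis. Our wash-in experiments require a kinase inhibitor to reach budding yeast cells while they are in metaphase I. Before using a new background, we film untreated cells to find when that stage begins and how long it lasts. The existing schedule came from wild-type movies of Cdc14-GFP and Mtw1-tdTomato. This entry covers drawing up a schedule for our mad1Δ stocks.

Define the end of the treatment window by bulk Rec8 loss. Cells lacking Mad1 or Mad2 often release Cdc14 before their kinetochores split, so release could close the window before it has opened.

1. Film mutant and wild type with Rec8-GFP and Mtw1-tdTomato, so that both schedules rest on the same events.
2. Mark kinetochore reclustering as t0, because this identifies prophase exit.
3. Mark splitting into two clusters as t1, because metaphase I starts here.
4. Mark the first abrupt, sustained Rec8 drop as t2. Do not wait for complete loss, since pericentromeric Rec8 remains until meiosis II.
5. Check the drop against poleward separation in each genotype, then fix one threshold to keep scoring comparable.
6. Calculate the wait, t1 − t0, separately from the window, t2 − t1. The mutant reaches metaphase later and spends less time there, which the total alone conceals.
7. Schedule delivery for just after the mutant's typical t1, since the wild-type schedule may dose it too soon.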